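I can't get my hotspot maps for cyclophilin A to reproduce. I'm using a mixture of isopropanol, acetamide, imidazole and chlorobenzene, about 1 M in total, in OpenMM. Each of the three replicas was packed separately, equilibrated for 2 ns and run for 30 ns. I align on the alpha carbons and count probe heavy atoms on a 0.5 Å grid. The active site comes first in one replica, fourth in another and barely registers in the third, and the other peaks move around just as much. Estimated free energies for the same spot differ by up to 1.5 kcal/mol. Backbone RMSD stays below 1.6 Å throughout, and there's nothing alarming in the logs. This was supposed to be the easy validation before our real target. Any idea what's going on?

Your maps are most likely undersampled. Three 30 ns runs give each probe few binding events, so whichever arrives first can dominate a site, and 2 ns is little time for mixing. Chlorobenzene aggregation and noisy voxels could both add to this, without affecting backbone RMSD.

Start by counting active site entries and exits in each replica. A handful of long visits confirms poor sampling. Then watch the chlorobenzene and plot its largest cluster size over time. If droplets persist, reduce it to 0.05 to 0.1 M or add repulsion between probe centres with a CustomNonbondedForce.

Next, reanalyse on a 1 Å grid with light smoothing, imaging the solvent around the protein before aligning. Rank sites by occupancy summed over a fixed region, separately for each probe and normalised to its measured bulk density. If the replicas now agree, the analysis was the main problem.

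Otherwise, run ten replicas of 100 ns, discarding the first 10 to 20 ns. Hydrogen mass repartitioning with LangevinMiddleIntegrator at 4 fs nearly halves the cost. Compare two pooled sets of five, aiming for the same top sites within about 0.5 kcal/mol, including the proline pocket by Phe113.

If they still disagree, run the probes separately, starting with 5% isopropanol, which mixes well and exchanges quickly.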